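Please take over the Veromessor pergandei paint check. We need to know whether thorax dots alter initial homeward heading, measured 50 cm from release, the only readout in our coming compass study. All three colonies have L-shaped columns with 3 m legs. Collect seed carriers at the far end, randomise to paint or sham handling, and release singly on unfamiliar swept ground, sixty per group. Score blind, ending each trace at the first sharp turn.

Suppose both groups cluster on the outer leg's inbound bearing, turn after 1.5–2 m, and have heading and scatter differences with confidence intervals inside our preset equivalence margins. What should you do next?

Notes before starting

The bearing needs a moment's thought. The textbook expectation of a straight run towards the nest comes from solitary desert foragers. With two equal legs at right angles, that shortcut lies 45 degrees from where these ants went. But pergandei commutes in columns, and a carrier at the far end normally starts home along the outer leg. Taking that bearing makes sense for this species, and the shams take it too, so I can't blame paint.

Could they be following something that would hide a damaged compass? They were released singly on unfamiliar swept ground, with no trail or nestmates to follow. Distant skyline might contribute, and this test doesn't identify the cue. Still, a dot on the thorax leaves the eyes clear, and both groups recovered the right direction after displacement, which is the behaviour we intend to measure. Had both scattered randomly, their agreement would have been empty. They clustered.

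Then there's the turn at 1.5 to 2 m, short of the full leg. An ant used to travelling on pheromone may well give up early without it. That would bother me if we were studying distance estimation or how they round the corner, especially with traces stopping at the first sharp turn. Our reading is at 50 cm, though, at least a metre before they turn, so the stopping rule removes nothing we need. Longer traces would answer somebody else's question.

Could sixty per group have missed a meaningful effect? I would worry if all we had was a nonsignificant difference, but the intervals for both direction and scatter sit inside margins chosen beforehand. Allocation was random, handling was matched, and three colonies contributed.

I'm confident enough to close this. I'll record that thorax dots leave heading at 50 cm equivalent within our margins, describe the direction as the outer leg's inbound bearing, and tell the team to start the compass study with the same marking procedure.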